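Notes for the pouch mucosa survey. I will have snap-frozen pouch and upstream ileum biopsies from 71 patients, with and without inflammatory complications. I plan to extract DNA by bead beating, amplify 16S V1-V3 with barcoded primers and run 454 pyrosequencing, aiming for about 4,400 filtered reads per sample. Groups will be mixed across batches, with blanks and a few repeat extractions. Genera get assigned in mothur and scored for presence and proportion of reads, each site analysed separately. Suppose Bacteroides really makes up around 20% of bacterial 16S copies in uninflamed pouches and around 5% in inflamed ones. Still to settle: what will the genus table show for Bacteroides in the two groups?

Let's start with what we actually count, which is the share of amplified 16S molecules that mothur calls Bacteroides. Our supposed percentages are already in 16S copies, so copy number per genome adds no further distortion. At 4,400 reads, 20% gives about 880 reads and 5% about 220, with sampling errors of roughly 0.6 and 0.3 percentage points.

Could we hide that signal? Bacteroides lyses readily, standard V1-V3 primers amplify it well, and the occasional homopolymer errors of 454 rarely change a genus assignment over a read this long. Amplification efficiencies do differ between taxa, so the percentages may shift. But if we recovered Bacteroides at only half the efficiency of everything else, we would still see about 11% and 2.6%. To erase the gap, we would need a nearly fivefold bias favouring it specifically in inflamed samples, which is implausible with shared primers and mixed batches.

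Could something else give or dilute the signal? Biopsies contain mostly human DNA, but off-target products are largely removed during alignment and filtering. Reagent DNA matters when bacterial template is scarce, although pouch mucosa is usually well colonised and our blanks would expose substantial contamination. If Bacteroides were truly absent, we would expect zero or a few stray reads from cross-contamination or barcode errors, far short of 220.

So we should see Bacteroides at roughly 20% of reads in uninflamed pouches and roughly 5% in inflamed ones, with the approximately fourfold difference more dependable than the exact percentages. It should be scored present in essentially every sample near either level, since missing it at 5% is virtually impossible at this depth. The difference will appear in the proportions, and presence will differ only if some individual patients carry almost none.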